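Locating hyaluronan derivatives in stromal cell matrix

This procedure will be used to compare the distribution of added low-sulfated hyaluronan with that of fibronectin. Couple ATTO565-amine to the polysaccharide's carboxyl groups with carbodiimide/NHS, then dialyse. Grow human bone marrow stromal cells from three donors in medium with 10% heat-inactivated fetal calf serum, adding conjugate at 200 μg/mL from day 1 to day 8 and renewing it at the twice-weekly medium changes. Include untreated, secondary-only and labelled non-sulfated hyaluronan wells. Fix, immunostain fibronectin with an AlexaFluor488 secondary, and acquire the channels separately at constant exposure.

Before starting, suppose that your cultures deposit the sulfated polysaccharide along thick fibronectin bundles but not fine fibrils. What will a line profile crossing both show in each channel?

Let's draw a line across one thick bundle and one fine fibril. Green reports fibronectin and red reports ATTO565, so we should ask whether the dye still marks the polymer after a week in culture.

Could it detach? We attached it through an amide bond, which is stable in medium, and dialysis removes uncoupled dye. Could the chain be cut? Some cleavage is possible, but sulfation tends to slow hyaluronidases, and we keep renewing the conjugate. To mislead us, breakdown products would have to dominate the signal and bind selectively to bundles. We would instead expect them mostly to wash away or collect in intracellular puncta.

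Could we mistake green bleed-through for red signal on bright bundles? With these well-separated dyes acquired separately, that should be small, and our fibronectin-stained untreated wells will reveal it.

So we expect two green peaks: a tall, broad one at the bundle and a smaller, narrower one at the fibril. In red, we expect one peak coinciding with the bundle, with the trace staying near background across the fibril. The red-to-green ratio, after background subtraction, will be high on the bundle and near zero on the fibril.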